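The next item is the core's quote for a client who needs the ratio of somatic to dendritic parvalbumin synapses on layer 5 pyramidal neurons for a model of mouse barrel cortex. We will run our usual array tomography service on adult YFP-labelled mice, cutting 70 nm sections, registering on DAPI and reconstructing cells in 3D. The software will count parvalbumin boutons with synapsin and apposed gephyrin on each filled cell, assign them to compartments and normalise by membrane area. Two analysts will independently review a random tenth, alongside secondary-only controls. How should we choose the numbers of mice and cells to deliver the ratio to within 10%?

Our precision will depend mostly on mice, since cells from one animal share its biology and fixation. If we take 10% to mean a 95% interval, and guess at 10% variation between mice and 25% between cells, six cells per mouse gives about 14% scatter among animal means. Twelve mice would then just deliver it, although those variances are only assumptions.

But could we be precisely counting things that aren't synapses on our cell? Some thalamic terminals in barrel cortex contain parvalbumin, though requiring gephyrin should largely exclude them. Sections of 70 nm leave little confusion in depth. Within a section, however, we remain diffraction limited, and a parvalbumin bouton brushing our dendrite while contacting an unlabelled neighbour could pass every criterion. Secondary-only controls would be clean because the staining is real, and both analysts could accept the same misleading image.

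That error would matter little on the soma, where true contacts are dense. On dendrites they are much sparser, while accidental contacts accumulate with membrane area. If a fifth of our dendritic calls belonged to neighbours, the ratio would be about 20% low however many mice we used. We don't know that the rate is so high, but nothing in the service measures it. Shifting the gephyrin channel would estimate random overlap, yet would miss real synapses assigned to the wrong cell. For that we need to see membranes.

Inspecting our calls would answer only half the question, though. What real synapses never get called, and are they evenly distributed? To find out, we must start from synapses identified without our postsynaptic marker. One fact here rests on limited experimental evidence and could not have been reasoned out: somatic parvalbumin synapses lack detectable gephyrin more often than dendritic ones. That alone may depress the ratio by a tenth to a quarter, using up our whole tolerance.

We'll quote for a three-mouse pilot that scores parvalbumin boutons with synapsin and apposed GABA-A receptor α1, rejecting none for lacking gephyrin. On a subset of the same sections, we'll use scanning electron microscopy to find parvalbumin synapses along the filled membranes, blind to both postsynaptic stains. That gives false calls and misses separately for soma and dendrites, so we can subtract the former and divide by each detection rate. Twelve mice at six cells each remains a provisional budget until we know the pilot's variance and the uncertainty in those corrections.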